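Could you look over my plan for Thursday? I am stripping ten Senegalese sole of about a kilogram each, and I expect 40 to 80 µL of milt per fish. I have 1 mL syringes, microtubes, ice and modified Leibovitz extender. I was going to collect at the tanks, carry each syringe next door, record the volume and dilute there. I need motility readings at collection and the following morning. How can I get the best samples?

Put the extender in the syringe before you touch the fish. Urine almost inevitably accompanies sole milt and seems to trigger the sperm prematurely, so even your walk next door will reduce motility and overnight survival.

Load 160 µL, keeping it right at the tip. Draw each drop directly into it, including any with visible urine, and mix gently. Only then measure, subtracting 160 µL to get the milt volume. Bring the extender up to four times that volume and keep the samples at 4°C. Expect some decline by Friday even so.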